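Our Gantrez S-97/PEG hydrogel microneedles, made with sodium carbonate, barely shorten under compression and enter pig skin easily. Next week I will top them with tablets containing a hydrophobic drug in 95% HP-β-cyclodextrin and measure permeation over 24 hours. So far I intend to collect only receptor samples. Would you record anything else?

Record whether the needles come back whole. That much cyclodextrin can make this gel leave tips in skin, even when it is strong dry. The evidence is thin, so test your own pairing for the full 24 hours, alongside tablets with glucose swapped in for cyclodextrin. Before wiping, examine the arrays and pores microscopically and count missing tips. If losses occur only with cyclodextrin, keep the tablet, switch to PVA/PVP crosslinked with citric acid, and repeat the check. Judge permeation once you have a combination that withdraws intact.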